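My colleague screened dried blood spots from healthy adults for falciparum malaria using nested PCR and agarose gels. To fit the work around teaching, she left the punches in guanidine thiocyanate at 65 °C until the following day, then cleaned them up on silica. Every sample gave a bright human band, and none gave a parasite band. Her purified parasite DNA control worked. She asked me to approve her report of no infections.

Host DNA recovery can improve during the same overnight incubation that renders scarce Plasmodium DNA undetectable. Her bright bands therefore cannot validate these negatives, and her purified control bypassed extraction altogether.

Before approval, she should lyse new punches for one hour, two at most, and purify them immediately. A low-density parasite spot and a blank must go through every step, with negatives accepted only when both behave correctly. Evidence for nested PCR is lacking, so she should also compare both timings on three weak positive spots each, scoring the parasite band.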